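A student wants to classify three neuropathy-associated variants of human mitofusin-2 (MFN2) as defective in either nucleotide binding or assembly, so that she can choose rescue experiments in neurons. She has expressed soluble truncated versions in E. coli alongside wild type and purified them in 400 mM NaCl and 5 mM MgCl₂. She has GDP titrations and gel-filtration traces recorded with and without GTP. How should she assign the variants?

**1. Can these data support the assignments?**

Not yet. In those buffers, MFN2 retains bacterial nucleotide and emerges mostly dimeric. Filled sites can resemble a binding defect, and a protein that has already paired shows little response to GTP. Apparent differences between variants could reflect how much nucleotide each carried along.

**2. How should she remake the proteins?**

She should both omit magnesium and raise the salt, working at 4 °C and pH 7.5. Lysis, Ni-NTA washing and elution need 1 M NaCl, and overnight dialysis needs 800 mM. Magnesium and KCl first enter at gel filtration, in 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, with 1 mM DTT except for calorimetry.

**3. When can she classify a variant?**

Each preparation must first show no GDP or GTP by HPLC after denaturation, and a mass near 50 kDa by light scattering. Both tests matter because monomers can hold GDP. She can then repeat her measurements. A variant that binds nucleotide but stays monomeric with GTP, while wild type dimerizes, is a candidate for an assembly defect.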